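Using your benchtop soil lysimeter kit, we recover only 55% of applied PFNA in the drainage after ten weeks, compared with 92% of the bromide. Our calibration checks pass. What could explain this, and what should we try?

Most likely, the remaining PFNA is still travelling through the soil. Unlike bromide, it is slowed by organic matter and air-water interfaces. Plot cumulative recovery against drainage volume, and if it is still climbing, keep irrigating at the same rate for several more pore volumes.

The next possibility is retention in any partly drained sand layer or wick. These have air-water interfaces too, so even a few centimetres of clean sand may add an appreciable delay. Run a soil-free unit at your usual flow and suction, because a saturated flush can hide this. If PFNA lags behind bromide, rest the soil directly on fine stainless mesh over a perforated plate, or use a support that stays saturated, then retest.

Bottles and filters can also remove some, so extract whole, unfiltered samples with a methanol bottle rinse.

If recovery has levelled off, section one unit and extract the soil, support and tubing separately with methanol containing 0.3% ammonium hydroxide. Keep the pore water with each section so that the balance is complete.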